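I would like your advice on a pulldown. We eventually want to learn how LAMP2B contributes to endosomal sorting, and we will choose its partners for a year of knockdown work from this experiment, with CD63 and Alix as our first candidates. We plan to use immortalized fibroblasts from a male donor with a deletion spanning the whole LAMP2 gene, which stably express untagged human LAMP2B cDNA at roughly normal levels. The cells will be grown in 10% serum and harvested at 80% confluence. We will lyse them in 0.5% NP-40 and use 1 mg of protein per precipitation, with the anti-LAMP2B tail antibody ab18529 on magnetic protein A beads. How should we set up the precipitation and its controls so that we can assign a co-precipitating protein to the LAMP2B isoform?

The usual worry with an isoform antibody is that it also captures LAMP2A or LAMP2C. Here the deletion removes both, and the cDNA supplies only LAMP2B, so any LAMP2 recovered is the right isoform. Near-normal expression also makes overexpression artefacts unlikely.

The antibody could still bind unrelated proteins, which nonimmune IgG would not reveal. The decisive control is therefore the same antibody applied to the deleted parental cells, ideally carrying empty vector.

A harder problem is size. The cytoplasmic tail has only about eleven residues, comparable to an antibody's footprint. A cytosolic partner such as Alix and the antibody might be unable to bind simultaneously, so a real partner could be missed. In these cells, however, an antibody against the shared luminal domain is equally specific for LAMP2B and leaves the tail free.

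CD63 presents the opposite risk. It is abundant in the same membranes and could be carried along in incompletely solubilized patches. The deleted cells would not expose this, because they provide no bait to capture such patches.

The recommended plan is to process rescued and deleted cells side by side in three independent experiments. Lyse them cold with protease inhibitors, clear thoroughly, incubate 1 mg with antibody beads for about two hours, and wash four times briefly in lysis buffer. Blot inputs and eluates for LAMP2, the candidates and LAMP1, using the last as an indicator of membrane carryover. Add one precaution, a parallel precipitation from both lines with a luminal antibody such as H4B4 on protein G.

Proteins reproducibly enriched from rescued cells, well beyond LAMP1, can be assigned to LAMP2B complexes with good confidence, although neither direct binding nor exclusivity to this isoform follows. Whether CD63 or Alix will qualify is uncertain, and Alix should not be rejected on the tail antibody alone.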